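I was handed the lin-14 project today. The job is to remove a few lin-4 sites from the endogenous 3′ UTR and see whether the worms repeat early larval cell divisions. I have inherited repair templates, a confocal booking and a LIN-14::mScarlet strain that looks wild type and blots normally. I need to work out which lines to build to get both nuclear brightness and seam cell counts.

Brightness comes from how much protein accumulates, but extra divisions come from how much activity it supplies. If mScarlet blunts LIN-14 a little, the parent could pass both checks while my mutants brighten without defects. I would wrongly call the sites unnecessary. So I will inject untagged worms too, making identical deletions and keeping both parents. Tagged lines will give me expression, and untagged lines will settle the phenotype. I don't know whether this tag interferes, so I will count seam cells in both, watching the moderate alleles most closely.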